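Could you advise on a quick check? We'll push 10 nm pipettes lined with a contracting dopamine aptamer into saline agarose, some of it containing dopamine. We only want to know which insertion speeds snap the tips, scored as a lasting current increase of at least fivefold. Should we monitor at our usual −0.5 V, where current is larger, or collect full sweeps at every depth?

A single voltage can conceal an event that has two opposing consequences. With these pipettes, binding concentrates the coating's charge and probably slows ions within it. The effects roughly cancel at negative bias and add at positive bias, which is why dopamine itself is read as a fall on the low-current branch.

That cancellation may well occur in your gels, but you are scoring breakage. Binding shifts current by around a tenth even on the responsive branch, so it can neither imitate nor hide a fivefold jump. Sweeps wouldn't change any verdict. Hold at −0.5 V, record through each insertion, and count the jumps at each speed.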